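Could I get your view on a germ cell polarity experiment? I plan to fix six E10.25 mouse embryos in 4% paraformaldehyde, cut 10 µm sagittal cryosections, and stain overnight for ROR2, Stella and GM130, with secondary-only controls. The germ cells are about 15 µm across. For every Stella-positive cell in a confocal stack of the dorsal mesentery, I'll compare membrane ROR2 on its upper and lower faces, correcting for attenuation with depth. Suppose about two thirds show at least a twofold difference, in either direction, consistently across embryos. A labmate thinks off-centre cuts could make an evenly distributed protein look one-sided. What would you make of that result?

I'll start with what the blade does besides making a section. A 15 µm cell cannot fit inside a 10 µm slice, so none of these cells will retain both its upper and lower membrane. Wherever one cap survives, the opposite face is cut cytoplasm, and even perfectly uniform ROR2 will look one-sided.

Could that account for two thirds? Treating the cells as spheres, their centres can lie anywhere across 25 µm and still appear in the section. Only the middle 5 µm gives a cell cut at both ends, so roughly 80% retain exactly one cap. Losing some barely visible slivers brings me close to your figure. Membrane against cytoplasm could easily exceed twofold, in either direction and in every embryo. Neither depth correction nor secondary-only controls would reveal this.

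I also wonder about the slide restricting antibody access from below, but overnight staining of such thin sections should make that minor, and it would favour one direction.

So I think your labmate is right, and I wouldn't read this result as polarity. I'd use whole mounts or 40 to 60 µm sections, score only cells lying wholly inside the tissue, and normalise ROR2 to a general membrane marker. Asymmetry that survives this and aligns with GM130 would be persuasive.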